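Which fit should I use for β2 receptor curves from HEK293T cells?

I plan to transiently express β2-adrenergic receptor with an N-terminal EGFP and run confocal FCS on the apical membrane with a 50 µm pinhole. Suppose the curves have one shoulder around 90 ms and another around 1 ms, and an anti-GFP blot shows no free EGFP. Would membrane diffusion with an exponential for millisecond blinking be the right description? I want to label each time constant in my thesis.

Give that 1 ms shoulder a diffusion term. With this construct in these cells, it comes from fluorescent material moving inside the cell, and it typically supplies a fifth to a third of the diffusion amplitude. It appears even when a blot shows no free EGFP. Intact receptor on vesicles is a likely source, though that is unproven and soluble material remains possible.

Fit slow 2D plus fast 3D diffusion, all multiplied by microsecond photophysics:

G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)] · [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

N is the apparent particle number, f is the fast share, and G∞ is the offset. Fix s, the axial-to-lateral ratio of the focus, from your calibration. T is the dark fraction, whose relaxation time τT is about 5 µs for EGFP. Your two shoulders give you starting values for τslow and τfast.

Next, plot the weighted residuals. The second diffusion term flattens them, while an extra blinking exponential leaves strong deviations. Adjusted R² will be nearly identical for the two, so don't choose by it.

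Then confirm the assignment on a few cells. Open the pinhole from 50 to 100 µm without touching the laser power. Crossing a larger observation volume takes longer, so both diffusion times should lengthen, whereas a blinking time barely responds. You would call the shoulder blinking only if it stayed put while the slow time grew.

Finally, go back to 50 µm and lower the focus from the apical membrane toward the cytoplasm. Expect f to climb from roughly 0.2 to 0.4 while the diffusion coefficients hold steady.

When both checks pass, label the 90 ms decay "lateral receptor diffusion" and the 1 ms decay "fast intracellular diffusion".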